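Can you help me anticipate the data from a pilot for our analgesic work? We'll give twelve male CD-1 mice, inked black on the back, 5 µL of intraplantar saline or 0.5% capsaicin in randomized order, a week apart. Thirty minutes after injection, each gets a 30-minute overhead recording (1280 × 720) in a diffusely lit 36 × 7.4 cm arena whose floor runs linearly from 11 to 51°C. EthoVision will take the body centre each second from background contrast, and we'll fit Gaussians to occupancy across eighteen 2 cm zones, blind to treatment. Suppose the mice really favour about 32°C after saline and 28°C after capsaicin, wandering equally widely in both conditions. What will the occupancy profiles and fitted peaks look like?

Your floor changes by about 1.11°C per centimetre, so each zone spans 2.2°C. That puts 32°C at 18.9 cm from the cold end and 28°C at 15.3 cm, both well clear of the end walls.

The tracker could misplace the body centre, particularly if it follows the ink patch. To erase your effect, though, the error would have to differ between treatments by 3.6 cm. With roughly 0.3 mm per pixel, diffuse lighting and good contrast, I'd expect errors of a few millimetres, perhaps a centimetre for an off-centre patch. Such an offset reverses when the mouse turns and is largely shared between conditions, so another program should give much the same shift.

Mice also like resting in corners, which could pull a Gaussian fit sideways. Here the corners are near 11 and 51°C, so prolonged stays are unlikely, and a small cold-end bump would barely move a strong central peak. A mouse's body also spans several zones, so it may place the injected paw at a temperature somewhat different from that under its centre. With animals facing both ways, that should mainly broaden the profiles.

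You should see two overlapping, roughly bell-shaped profiles of similar height and width. Counting from the cold end, saline should peak in zone 10 (18–20 cm) and capsaicin in zone 8 (14–16 cm), with little occupancy at the extremes and perhaps a steeper hot flank. The fitted peaks should be near 32 and 28°C, a coolward shift of about 4°C, or 1.8 zones.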